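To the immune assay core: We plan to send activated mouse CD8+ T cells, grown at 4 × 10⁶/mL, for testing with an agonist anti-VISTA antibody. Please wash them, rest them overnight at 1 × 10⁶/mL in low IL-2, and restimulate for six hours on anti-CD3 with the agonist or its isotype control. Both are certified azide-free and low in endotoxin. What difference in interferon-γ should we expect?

Thanks for the details. Contaminants are the usual concern with functional antibodies, but your certified preparations make those unlikely to matter.

We are more concerned that the cells will be grown under one condition and tested after a night in another. A rest is meant to be neutral, yet cells can change what they display during it. If a treatment's target disappears then, the assay returns a tidy negative however good the treatment is.

In your request, the target is VISTA and the change is a fourfold dilution. As written, we would expect little or no difference between the arms. You might then abandon a working agonist, or decide that activated cells no longer express its target.

Activated mouse CD8+ cells can keep surface VISTA, and do so for at least 72 hours when dense. Reseeded below about 3 × 10⁶/mL, they lose it within 24 hours. The mechanism is unknown, and the exact cutoff may differ in our hands.

We suggest staying at your 4 × 10⁶ live cells/mL for both the rest and the restimulation, since even a few dilute hours may matter. That means 8 × 10⁵ cells in 200 µL per well of a 96-well plate, identical in both arms. We would watch viability and exchange part of the medium if it yellows. Please send enough for extra untreated wells, as bound agonist may mask detection. We will stain those for VISTA before the rest, at dosing and at harvest, and report a lack of effect as meaningful only if VISTA was present.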